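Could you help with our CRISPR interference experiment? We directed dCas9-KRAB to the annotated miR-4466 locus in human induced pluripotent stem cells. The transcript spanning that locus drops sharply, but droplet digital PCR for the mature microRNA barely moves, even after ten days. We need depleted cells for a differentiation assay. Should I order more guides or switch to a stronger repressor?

Look for a second source before buying either. Besides chromosome 6, miR-4466 matches transcribed ribosomal repeats, which older assemblies mostly omit and your guides leave untouched. Search a telomere-to-telomere assembly with the mature sequence, and treat the hits as candidates. Whether repeats yield mature microRNAs is contested, so test your cells. Delete the annotated hairpin, confirm by sequencing, and measure mature RNA against parental cells and a target-free synthetic RNA pool. If it disappears, improve your repression. If it persists above that blank, stronger silencing there cannot remove the remainder.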